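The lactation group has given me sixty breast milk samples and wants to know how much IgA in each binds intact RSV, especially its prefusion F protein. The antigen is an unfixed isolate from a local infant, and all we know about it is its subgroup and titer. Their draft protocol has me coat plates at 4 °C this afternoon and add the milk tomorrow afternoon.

Many RSV clinical isolates are less stable at 4 °C than at 20 °C. A sensitive one can lose much of its prefusion F signal during a day of refrigeration while total F stays unchanged. My wells could therefore look fully coated, yet probably underreport the IgA this group cares about most.

I will change the draft to a coat of one to two hours in PBS at a controlled 20 °C, then block and add milk straight away. Speed matters because prefusion F also declines at 20 °C. Blocked plates will stay out of the refrigerator, and I cannot assume an ice bucket is safe for the diluted virus.

Before spending any milk, I need a pilot.

1. I will compare 4 °C and 20 °C at baseline, 12 hours, 24 hours and my intended coating time, counting any cold purification as exposure. Passing at 12 hours would not clear a longer hold.
2. For each condition, I will probe at least three wells with prefusion-specific AM22 and three matching wells with palivizumab, which binds both conformations. Subtracting background gives P and T, respectively.
3. I will calculate P/(P + T) and divide by its baseline value. That tells me relative retention, though not the true fraction of prefusion molecules.
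4. I will take the condition with the best retention and adequate total signal, and put both antibodies on every milk plate.

If this isolate tolerates cold for the full period, the group can keep its schedule. If neither overnight condition stays near baseline, we coat on the day.

The conformational evidence is narrow and concerns virus in suspension, so bound virions may differ. My buffer and coating time are starting points, which is why I will run the pilot on our actual plates.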